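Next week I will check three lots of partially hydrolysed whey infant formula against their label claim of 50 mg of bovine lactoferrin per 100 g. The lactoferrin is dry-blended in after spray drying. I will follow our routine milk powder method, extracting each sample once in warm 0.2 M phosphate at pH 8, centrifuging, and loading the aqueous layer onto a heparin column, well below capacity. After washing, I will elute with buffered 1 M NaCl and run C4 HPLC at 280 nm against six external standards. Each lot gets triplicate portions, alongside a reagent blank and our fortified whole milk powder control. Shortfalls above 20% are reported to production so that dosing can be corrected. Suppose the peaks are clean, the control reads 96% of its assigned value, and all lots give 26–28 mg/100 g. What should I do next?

A result of 27 mg/100 g is 46% below the claim, far beyond ordinary analytical scatter. Dry blending can leave lactoferrin unevenly distributed, but that would hardly put three lots, each sampled in triplicate, within 2 mg of one another. The protein goes in after hydrolysis and spray drying, so neither step can have damaged it. The column is well below capacity, and the control at 96% makes a large calibration or elution fault unlikely.

That control, though, shows that I can recover lactoferrin from whole milk powder. My samples are full of whey peptides, with a different mineral balance and a different emulsion, and I have no recovery figure for them. Lactoferrin is positively charged at pH 8 and associates with acidic proteins and peptides. The phosphate should weaken those interactions, but a single extraction could still leave some in the pellet or fat layer, and soluble partners could hinder its binding to heparin. Either loss would give me a clean, small peak, though labs' recoveries from partially hydrolysed formula differ widely, and some see little loss.

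Does agreement among the lots favour a real shortfall? They presumably share a dosing procedure, but they also share a matrix, so a steady dosing error and a steady recovery of 54% would look identical. Even a recovery of 67% would put the true content at about 40 mg, the edge of the reporting limit. If the product is correct and production scales up the dose to fix my number, infants would receive formula containing over 90 mg/100 g.

I cannot tell from these data which explanation is right, and about a day's work should separate them. Before reporting a shortfall, I will spike powder from each lot with another 50 mg/100 g, using the production ingredient assayed against my standards, and extract it beside unspiked portions. Because the original was also added dry, this should mimic it well. Readings near 75 would confirm good recovery, and I would report the shortfall at once. Readings near 54 would implicate my method, which I would fix before anyone changes the dosing.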